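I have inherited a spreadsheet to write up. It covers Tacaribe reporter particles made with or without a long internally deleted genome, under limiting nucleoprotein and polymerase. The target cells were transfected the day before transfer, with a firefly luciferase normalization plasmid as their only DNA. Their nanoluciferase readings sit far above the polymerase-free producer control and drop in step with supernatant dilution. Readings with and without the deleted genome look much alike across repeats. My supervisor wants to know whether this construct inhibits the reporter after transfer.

Before I call this negative, I should think about what went into those targets. Pre-transfection causes trouble when it supplies abundant nucleoprotein and polymerase. Tacaribe targets can then glow almost normally despite receiving less minigenome, probably because the defective genome no longer deprives the reporter of machinery. Had that been the design, I would want untransfected targets before concluding anything.

These cells received only the firefly plasmid, which supplies neither protein. There is no added machinery to ease competition. The background and dilution controls also tell me that a drop in delivery would have been visible. I can analyze the plates as they stand.

I will subtract background, normalize each well's nanoluciferase to firefly, and divide the deleted-genome value by its matched control within each repeat. Then I will average the log ratios and convert the mean and confidence interval back to the original scale. If the interval sits closely around one, I will write that this construct causes little or no inhibition in targets under these conditions.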